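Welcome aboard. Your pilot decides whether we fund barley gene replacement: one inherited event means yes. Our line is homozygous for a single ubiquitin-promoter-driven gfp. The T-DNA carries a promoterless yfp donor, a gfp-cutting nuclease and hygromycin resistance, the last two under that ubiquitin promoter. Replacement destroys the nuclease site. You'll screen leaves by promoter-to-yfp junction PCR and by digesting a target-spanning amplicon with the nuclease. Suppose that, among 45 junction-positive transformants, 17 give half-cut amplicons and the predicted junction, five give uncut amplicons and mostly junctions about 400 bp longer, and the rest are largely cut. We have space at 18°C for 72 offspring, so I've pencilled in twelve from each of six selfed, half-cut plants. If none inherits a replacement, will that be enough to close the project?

No, I wouldn't close on that design. Twelve offspring per plant suits parents already known to carry a replacement, so the question is whether these do. Half-cut looks like a heterozygote, but the digest only reports loss of the site, and ordinary end joining can destroy it too. Junction PCR can detect a few recombinant leaf cells and, because the T-DNA carries both the promoter and yfp, might also detect rearranged T-DNA or PCR chimeras. A plant with one indel allele and a trace of junction would therefore look just like the one you want. If only one of the 17 were real, choosing six would miss it 11 times in 17, about 65%.

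Do we need large families anyway? A selfed heterozygote passes the allele to three quarters of its offspring, so three seedlings find it about 98% of the time. Mosaics transmit less often, but with no way to identify them, going deep in six families is a poor trade for ignoring the rest. Growing the offspring at 18°C might reduce fresh cutting, but it won't affect an allele they have already inherited.

The five uncut plants are tempting to discard because their junctions are mostly the wrong size. Yet losing essentially every site suggests early or efficient cutting, which improves the chance that any edit reached the germline. The extra 400 bp could be an imprecise insertion or a rearrangement, so I wouldn't count it as success. But it could also be a replacement with one imperfect end, or accompany a correct allele. These plants deserve a test.

I would sow three offspring from each of the 17 and four from each of the five, 71 in all, taking seed from different ears where possible. Confirm any candidate by sequencing across the whole locus from primers outside the shared sequences, so that a T-DNA product cannot trigger funding. I'm confident this is the better use of the space, though I can't predict a hit. If all 22 families are negative, closing is reasonable, on the grounds that this construct gives inherited replacements too rarely to fund.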